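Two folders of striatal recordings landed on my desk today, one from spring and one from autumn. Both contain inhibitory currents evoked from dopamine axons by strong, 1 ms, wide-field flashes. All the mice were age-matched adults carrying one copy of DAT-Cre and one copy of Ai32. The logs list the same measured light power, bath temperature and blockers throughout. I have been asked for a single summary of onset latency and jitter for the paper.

These onset times arise as light depolarizes dopamine axons, the axons fire, and released transmitter opens receptors on the patched cell. Part of the delay depends on how much ChR2 the axons carry.

That would matter if one folder came from injected mice and the other from reporter mice. Reporter expression can make currents arrive later while leaving jitter about as low, so pooled latencies would blend two distributions. Here, though, every animal has the same driver and the same single reporter allele, and stimulation was matched. There is no difference in route to produce an offset.

I'll summarize the data in the ordinary way. For each sweep I'll measure the interval from flash onset to current onset, and for each cell I'll take the mean and standard deviation. After a routine look for drift and batch differences, I'll pool the folders and report both measures with confidence intervals and the numbers of cells and animals. The methods will state that ChR2 came from Ai32, and I'll apply no timing correction.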